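Does a working control prove that the conditions suit every sample? An antibody pre-incubated on ice blocks the human cell-death protein BAK, yet seems useless against mouse BAK, which it binds more slowly. Warm the pre-incubation and it blocks that too. A shared setting shortchanges whichever sample it suits less.

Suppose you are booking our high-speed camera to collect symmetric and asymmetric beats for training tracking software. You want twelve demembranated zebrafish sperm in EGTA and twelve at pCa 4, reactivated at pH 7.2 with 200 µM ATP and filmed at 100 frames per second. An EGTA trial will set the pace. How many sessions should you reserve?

That estimate lets one condition vouch for another whose needs may differ. EGTA is your human BAK, calcium your mouse BAK, and ATP the ice, although the resemblance is only in pattern. Some trial sperm will beat, but you could spend every calcium session searching motionless fields.

In zebrafish, extra ATP quickens the beat while reactivating fewer cells, and at pCa 4, 150–200 µM can leave none moving. Nobody knows why. Book one short session first, and test 50, 100, 150 and 200 µM ATP in both solutions, with 50 µM ADP to reduce frequency variation. Adopt for both the level that gives the most steady beaters in calcium, and calculate your remaining bookings from how quickly you find usable cells there.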